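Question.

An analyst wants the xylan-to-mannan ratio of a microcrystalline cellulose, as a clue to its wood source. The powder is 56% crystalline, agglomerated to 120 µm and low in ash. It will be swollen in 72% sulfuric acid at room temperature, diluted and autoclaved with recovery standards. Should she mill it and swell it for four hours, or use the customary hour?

Model answer. Coarse, compact particles suggest that the reagent may not reach everything. Some such celluloses do leave residue after an hour, probably because acid enters slowly. Glucan then reads low, and hemicellulose appears to be a larger share of the sugars.

That error matters only if the result depends on glucose, directly or through a total. Here xylan is divided by mannan, and the recovery of each stays roughly constant with swelling time. Glucose may well be missed, but it never enters the calculation.

She should use the customary hour, dilute and autoclave as usual, correct both sugars with their standards, and report the ratio.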